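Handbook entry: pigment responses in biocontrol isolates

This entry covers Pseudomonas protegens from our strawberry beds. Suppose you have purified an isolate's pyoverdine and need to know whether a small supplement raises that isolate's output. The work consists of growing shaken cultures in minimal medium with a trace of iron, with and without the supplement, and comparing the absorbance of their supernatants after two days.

A quick run with whichever iron stock is handy could label a self-stimulating isolate as self-repressing. In Pseudomonas putida GB-1 in neutral phosphate-succinate medium, 2 µM FeCl3 induces pyoverdine in the controls and conceals the stimulation, whereas fresh 2 µM FeSO4 leaves them nearly pigment-free. The effect is established in that strain, so for P. protegens assume that the salt could matter.

1. Leave glassware in acid for two days or more, then give it 6–7 ultrapure rinses. Stray iron would alter the dose.
2. Per liter, combine 6 g K2HPO4, 3 g KH2PO4, 1 g (NH4)2SO4, 0.2 g MgSO4·7H2O and 4 g succinic acid, and adjust to pH 7. Omitting iron lets you vary it later.
3. Prepare 5 mL triplicates with no iron, 2 µM FeCl3, or 2 µM freshly dissolved, 0.2 µm-filtered FeSO4. Leave out pyoverdine, because these are your candidate baselines.
4. Inoculate each with 10 µL from a loopful suspended in 1 mL, so that all start alike. Shake for two days at room temperature and 150 rpm.
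5. Record OD600, then supernatant A400 after 5 minutes at 13,000 g. You need both, since a culture that fails to grow is also pale.
6. Select the salt that supports good growth with negligible pigment. This choice matters most, because a rise shows clearly only above a low baseline. Should neither qualify, remake the stocks and titrate iron to the lowest dose that represses synthesis.
7. Repeat with 0, 1 and 10 µM of the isolate's pyoverdine, adding iron last to guard against precipitation.
8. Convert A400 using ε = 19,000 M⁻¹ cm⁻¹ and subtract the supplement, which also absorbs.

Plan on fresh 2 µM FeSO4 as the default. Once step 5 shows it giving turbid, pale cultures, use it in step 7 and score induction against its unsupplemented tubes.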